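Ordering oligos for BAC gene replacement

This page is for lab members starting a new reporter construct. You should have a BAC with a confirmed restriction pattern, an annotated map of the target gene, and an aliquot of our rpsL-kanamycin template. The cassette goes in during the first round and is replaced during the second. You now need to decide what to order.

Order primers for both cassette orientations unless your locus has a precedent.

1. For human transthyretin, oppose the gene, because same-direction intermediates may be unrecoverable. This evidence does not establish a rule elsewhere.
2. For untested genes, build both together, swapping the primers' cassette-binding segments. A self-driven, temporary cassette can still affect BAC stability in E. coli.
3. Retransform junction-positive clones and regrow them, because PCR alone misses mixtures and instability.
4. Use whichever keeps its expected digest and streptomycin sensitivity. Either will serve, since the reporter goes in along the gene regardless.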